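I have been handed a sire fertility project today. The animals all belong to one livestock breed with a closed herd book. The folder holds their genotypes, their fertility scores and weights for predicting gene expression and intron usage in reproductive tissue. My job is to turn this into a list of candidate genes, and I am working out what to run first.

My instinct is to use an additive GWAS, since the weights count alleles. But fertility defects in a closed breed are often recessive. At an allele frequency of 0.2, I would lose about two thirds of such a locus's chi-square signal before testing any genes.

Must the codings match, though? A carrier can have intermediate splicing and normal fertility. Dosage weights and a recessive test would then still point to one haplotype, so I can combine them.

I will fit the mixed model, with a genomic relationship matrix, under 0/1/2, 1/0/0 and 0/0/1. For each variant I will take the more significant recessive result, negating 1/0/0 effects so that everything refers to the alternate allele. Wherever recessive peaks beat additive ones, those statistics go unfiltered into S-PrediXcan, for splicing and expression, and into colocalization. Loci that look additive keep their additive statistics.

I should distrust the exact gene P values, because I picked the better of two tests and their calibration is unestablished. I will look for inflation outside the peaks and list only Bonferroni-significant candidates with PP.H4 above 0.8.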